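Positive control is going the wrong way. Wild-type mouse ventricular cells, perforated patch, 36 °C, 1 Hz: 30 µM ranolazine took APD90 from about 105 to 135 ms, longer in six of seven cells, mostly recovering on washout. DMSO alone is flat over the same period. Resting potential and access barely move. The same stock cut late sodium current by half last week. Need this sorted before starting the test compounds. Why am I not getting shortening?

Prolongation is what I'd expect from 30 µM ranolazine in mouse ventricular cells at 1 Hz, so change your positive control. It inhibits late sodium current but isn't selective, and block of repolarising potassium current may outweigh the shortening, though the mechanism is uncertain. Reversibility, flat vehicle and stable access all point to a real drug effect, and last week's result argues against bad stock. Ranolazine is known for blocking IKr, but that contributes little in adult mouse ventricle, so it's unlikely to be responsible here.

Try 10 µM eleclazine (GS-6615), which is more selective. Even wild-type cells appear to have enough late current for it to shorten APD90. Check the size of the effect against vehicle in a few cells first.

If that effect is too small, give the control more late current to block. Apply ATX-II, starting around 3 nM and increasing towards 10 nM if needed, until APD90 is stably prolonged by roughly 50%. Then add eleclazine with ATX-II still present, allow five to ten minutes, and wash back into ATX-II alone. Expect partial reversal, which 10 µM ranolazine may also give here. Include ATX-II plus vehicle as a time control because its effect can keep growing, and back off if early afterdepolarisations spoil the measurement. Adding 0.1% BSA to the toxin stock limits losses to plastic.

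The quickest check on ranolazine's action is 1 to 2 µM TTX on a few untreated cells, followed by 30 µM ranolazine on top. Little or modest shortening with TTX, followed by the same prolongation, supports an effect outside sodium channels. Also look at APD20, APD50 and the upstroke in your existing traces. Broader early repolarisation would fit potassium block, while a slower, smaller upstroke indicates peak sodium block, which can itself shift measured APD90.

If eleclazine is unavailable or won't shorten the AP in ATX-II, use 0.3 to 1 µM GS-967 as your control, or low TTX when you need quick washout. Should those fail too, check drug delivery and confirm the induced current in voltage clamp.

Run your test compounds both with and without ATX-II, so you see their late current block as well as any prolongation of their own.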